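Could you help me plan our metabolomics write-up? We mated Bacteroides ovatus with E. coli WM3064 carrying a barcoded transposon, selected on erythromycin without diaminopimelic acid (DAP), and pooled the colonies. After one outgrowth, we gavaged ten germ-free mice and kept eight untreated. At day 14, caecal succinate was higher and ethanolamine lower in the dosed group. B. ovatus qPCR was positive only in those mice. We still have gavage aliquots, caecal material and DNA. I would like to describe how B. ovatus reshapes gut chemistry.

Writing this up now risks assigning a two-species effect to B. ovatus alone. Erythromycin at Bacteroides selection doses does little to E. coli, so removal of WM3064 rested on withholding DAP. Donors can get past that step, although how and how often remain uncertain. E. coli capable of growing in germ-free mice commonly reaches about 10⁹ cells per gram, and neither your primers nor your untreated group would register it.

First, send the caecal DNA for shotgun taxonomic profiling, as this matters most to your claim. E. coli qPCR is the minimum substitute. Include untreated mice, extraction blanks and a WM3064 spike. Back any signal with donor-specific markers and culture, since DNA alone does not prove living cells.

Second, thaw a gavage aliquot and plate it aerobically, both with and without DAP. DAP-dependent growth indicates likely donor, whereas independent growth could be an escapee or an unrelated contaminant. With no colonies, the 95% upper bound on the culturable donor fraction is roughly three divided by the library cells plated. A clean aliquot does not replace testing the mice.

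Third, count total cells per gram by flow cytometry. Multiply by each species' share of bacterial reads, corrected for genome size, to obtain its load.

Fourth, if WM3064 turns up, compare succinate and ethanolamine with its load, because E. coli can produce the former and consume the latter. Absence of correlation will not acquit it. Clean the library with an independent counterselection, such as gentamicin after confirming donor sensitivity and recipient tolerance. Verify purity and barcode diversity, then repeat the key comparison using that library or pure wild type.

Finally, let the findings set the language. Claim monocolonisation, with a detection limit, if B. ovatus alone is found. Give both loads and describe a mixed exposure if the donor is there. Should testing prove impossible, refer to "mice given the library" and acknowledge that donor carryover was not ruled out.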